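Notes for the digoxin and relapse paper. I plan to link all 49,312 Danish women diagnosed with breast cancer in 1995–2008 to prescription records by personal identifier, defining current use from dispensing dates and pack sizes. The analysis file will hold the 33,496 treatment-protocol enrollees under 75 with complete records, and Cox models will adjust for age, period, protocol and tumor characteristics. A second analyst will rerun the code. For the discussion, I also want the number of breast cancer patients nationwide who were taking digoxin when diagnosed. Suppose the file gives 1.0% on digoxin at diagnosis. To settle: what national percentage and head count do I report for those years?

The 1.0% measures dispensing among protocol enrollees under 75 with complete records, and corresponds to about 335 women. Applying it to all 49,312 would give about 493, but that assumes the 15,816 excluded women use digoxin at the same rate. Rerunning the code cannot test that assumption.

Digoxin dispensing tracks atrial fibrillation and heart failure, both of which rise steeply with age. Heart disease also tends to keep younger women out of treatment protocols. The file would therefore show low use whether or not digoxin had any effect on relapse. The age cutoff might seem to threaten the relapse analysis too, but restricting on baseline age applies to users and non-users alike and mainly limits whom the hazard ratio describes. For a national prevalence, it removes the very women who contribute most.

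The likely error is large. As a rough illustration, if 10,000 excluded women were 75 or older and 6–10% took digoxin, they would add 600–1,000 users. The other 5,800, at 1–2%, would add about 60–120. The total would be roughly 1,000–1,450, or 2–3%. For 1.0% to hold nationally, elderly women would have to use digoxin about as rarely as younger enrollees, which is implausible.

Neither 1.0% nor 493 should be reported as national. The true figures are probably two to three times higher, and they can be counted directly because all 49,312 women will already be linked. Apply the current-use definition at diagnosis before any exclusions, and report that count and its percentage of 49,312, noting that the earliest 1995 diagnoses have incomplete look-back because the prescription registry began that year. The 1.0%, about 335 women, should be described only as use within the analysis cohort.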